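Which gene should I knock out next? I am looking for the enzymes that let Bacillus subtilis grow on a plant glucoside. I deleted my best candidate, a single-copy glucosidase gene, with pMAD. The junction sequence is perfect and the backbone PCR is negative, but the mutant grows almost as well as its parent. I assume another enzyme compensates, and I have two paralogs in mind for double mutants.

First test your existing mutant by PCR with both primers inside the sequence you removed, choosing sites that neither paralog shares. Your redundancy argument assumes that the first gene is gone. With pMAD in B. subtilis, a single-copy target can end up at another locus during construction, leaving a perfect junction and no detectable backbone. If that copy were expressed, it could explain the growth.

Keep the primers off the arms and any remaining coding ends. The parent must amplify, water must not, and your mutant DNA must support PCR of an unrelated locus.

If you get an internal band, restreak and extract again, since contamination or a mixed culture can also cause it. If it persists, discard that clone and repeat the growth experiment with an independent one that passes. The evidence for displaced copies establishes neither frequency nor expression, so let the PCR decide.

If the band is absent, redundancy is reasonable to pursue. Start with the closer paralog, verify that deletion equally carefully, and reconfirm both in the double mutant.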